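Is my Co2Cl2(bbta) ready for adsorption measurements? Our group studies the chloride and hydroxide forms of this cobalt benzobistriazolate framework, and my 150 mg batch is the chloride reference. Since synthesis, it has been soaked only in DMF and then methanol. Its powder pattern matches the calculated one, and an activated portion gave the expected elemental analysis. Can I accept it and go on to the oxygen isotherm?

Most people would accept those checks, activate the powder and measure it, and that is right for your sample.

Extra suspicion is warranted when the bridging chloride has been exchanged for hydroxide with KOH. Strong base probably removes some cobalt from the linker, so significant Co(OH)2 can accompany a framework that still diffracts well. For that conversion, use 1 M aqueous ammonia at 1 mL per mg, in three fresh 24-hour soaks at room temperature. Support for this is limited and varies by lab, so check any exchanged batch for Co(OH)2 by diffraction and for low carbon and nitrogen.

Your soaks were in DMF and methanol alone. The solid never met concentrated hydroxide, and you want its chloride left in place, so carry on as normal. Activate it under your established conditions for the chloride, weigh it without exposure to air, and record a nitrogen isotherm at 77 K to confirm its porosity. Then evacuate it again, collect the oxygen isotherm, and report uptake per gram of activated solid.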